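Pulling the immune sensor RIG-I out of infected cells is meant to recover the viral RNA that it has caught. A mutant unable to release host RNA brings down more RNA overall, yet this barely stimulates reporter cells. Plentiful host RNA has probably taken the places that viral RNA would occupy.

Rapid test strips can disappoint similarly when one antibody both labels and captures the target. Extra labelled antibody can fade the test line, probably by covering the sites needed for capture. In both cases, something abundant seems to use up a limited binding capacity on which the signal depends.

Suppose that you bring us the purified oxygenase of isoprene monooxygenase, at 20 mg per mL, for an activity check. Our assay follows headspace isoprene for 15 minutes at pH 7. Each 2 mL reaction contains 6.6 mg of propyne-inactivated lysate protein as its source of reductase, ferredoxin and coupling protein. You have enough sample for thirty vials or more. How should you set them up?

Here the limited capacity lies in the lysate's partner proteins, and your own enzyme can become the abundant occupant, like the host RNA or the labelled antibody. Too much oxygenase lowers the total rate, probably by holding scarce partners in incomplete complexes, so a generous dose could have us report an active sample as dead.

The useful range has to be measured. For this enzyme, start near 0.1 mg per mg of lysate protein, since 0.25 can already fail. Request vials with about 0.17, 0.33, 0.66 and 1.3 mg of oxygenase at constant lysate. Include inactivated lysate alone, and mock-treated lysate with and without your highest dose to reveal any inhibition.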